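Dear Tomas,

How can a population seem to change when none of its members has?

In ancient dental plaque, DNA from a sister species gets mistaken for that of a known gum bacterium. The sister lacks certain virulence genes and is commoner among old samples. Pool the two, and the gum bacterium appears to have acquired those genes recently.

Something similar happens when a replication origin is judged by new DNA at a single neighbouring site. Shortening the construct moves that site up a peak of signal, giving an apparent gain in strength. Each comparison quietly swaps one portion of the material for another.

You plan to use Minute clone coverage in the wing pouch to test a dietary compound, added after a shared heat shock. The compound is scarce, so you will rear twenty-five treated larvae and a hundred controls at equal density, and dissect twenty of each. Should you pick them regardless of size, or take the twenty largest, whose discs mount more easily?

Pick regardless of size. The other rule selects far more strictly in one group, and so can fill it with a different kind of animal. Female larvae tend to be larger. The biggest twenty controls would be mostly female, while the treated set would stay nearly mixed.

The sexes are your two species, or your two positions on the peak. Minute cells cover substantially less of the pouch in males, so an inactive compound could appear to clear losers. The reason is unknown, but the gap survives a switch to autosomal FLP and is absent from neutral clones.

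Unlike a PCR site, a sex ratio also wanders by chance, so impartial picking isn't enough. Sex every larva before dissection, and compare treated with control within each sex. Alongside coverage, count apoptotic losers within about 8 µm of winners, a measure with no detectable sex difference, before saying that the compound affects competition.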